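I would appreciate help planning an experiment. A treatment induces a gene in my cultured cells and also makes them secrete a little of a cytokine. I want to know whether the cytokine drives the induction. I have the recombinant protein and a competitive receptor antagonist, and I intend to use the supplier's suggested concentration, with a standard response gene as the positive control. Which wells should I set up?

You will need vehicle, treatment and recombinant cytokine, each with and without antagonist. The essential control is that the antagonist stops the cytokine from inducing your own gene. Targets of one receptor can differ greatly in sensitivity, so the standard gene may collapse while yours remains saturated by the signal that gets through.

Set the dose beforehand. Dilute the cytokine until your gene is no longer induced at your harvest time, measuring the standard gene alongside. Antagonist at concentration B, with dissociation constant K, divides effective ligand by 1 + B/K. If exposure is a hundred times what saturates your gene, even 99% removal achieves almost nothing. Titrate the antagonist against a fully inducing cytokine dose that covers plausible endogenous levels, and choose a nontoxic concentration that brings your gene near baseline.

Cross-check with cytokine knockdown, measuring protein in lysate and medium, since small amounts may suffice. An unchanged treatment response supports independence from that receptor only if your gene's blockade control worked. Otherwise, report that a contribution cannot be excluded.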